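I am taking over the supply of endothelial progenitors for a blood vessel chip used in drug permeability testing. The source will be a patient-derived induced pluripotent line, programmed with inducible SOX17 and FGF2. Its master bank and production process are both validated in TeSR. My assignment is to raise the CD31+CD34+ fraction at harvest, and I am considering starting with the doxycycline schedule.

The TeSR validation makes a promising change expensive. E8-grown H9 cells reach about 90% double-positive and beat TeSR-grown cells, an advantage that doxycycline tuning overlooks and my line may share. Absent albumin is one candidate cause, alongside other medium differences affecting starting state or SOX17 inducibility, with no clear leader. I will split one culture between both media for about three passages, induce at matched density and compare CD31/CD34 on days 5 and 8 across three runs. If TeSR does equally well at harvest, I keep it; otherwise, I adopt E8.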